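**Study guide: when the tool harms the cell**

A protein fragment can dislodge the scaffold AKAP9 from the Golgi of cultured rat neurons, testing its role in axon regrowth. Over days, it also reduces survival, possibly by accumulating there. Dying neurons grow no axons, so the block looks stronger than it is. The fragment is therefore kept for early readouts.

In general, a treatment that suits one measurement can spoil another, once the harm it does resembles the result.

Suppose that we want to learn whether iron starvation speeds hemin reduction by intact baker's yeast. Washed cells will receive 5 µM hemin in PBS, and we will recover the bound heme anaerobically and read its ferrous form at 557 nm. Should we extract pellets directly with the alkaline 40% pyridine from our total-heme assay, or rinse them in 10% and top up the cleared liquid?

Here too, a borrowed tool acts on cells whose integrity the answer depends on.

| Part | Neurons | Yeast |
|---|---|---|
| Intended job | Displace a scaffold | Release surface heme |
| Excess | Days of expression | 40% pyridine |
| Harm | Cell death | Probably leakage of reductants |
| Inflated result | Failure to regrow | Hemin reduction |

With 40% pyridine on Candida albicans cells, the ferrous signal rises over time, and baker's yeast may behave likewise. Both cultures could seem too active, and if their contents differ, the artefact could pass for regulation by iron.

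Reading early suits the neurons, but here the concentration must come down as well, since 10–20% gives fairly stable signals even in alkali. Choose the rinse. Give each pellet 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes, then centrifuge. Mix 500 µL of supernatant with 125 µL PBS and 375 µL of the 40% reagent, reaching 20% with the cells already gone.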